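## GST and Ash tags mask inactive Parkin's recruitment defect

Catalytically dead Parkin C431A accumulates on depolarized mitochondria when fused to dimeric GST or the oligomeric Ash tag. With HA alone or EGFP, it is recruited less well than wild type. Parkin normally amplifies its own recruitment by depositing ubiquitin, which the kinase PINK1 phosphorylates into more docking sites. A GST or Ash fusion can therefore wrongly suggest that efficient recruitment needs no catalysis.

This rescue requires Parkin's phospho-ubiquitin binding site, since the A320R mutation abolishes it. The likely cause is tag self-association, which could bring extra Parkin along or strengthen binding. A less likely but open alternative is that these tags loosen Parkin's closed shape, so a monomeric tag is not automatically safe.

## Use HA or EGFP to test catalytic dependence

Tag Parkin with HA alone or EGFP. In cells lacking endogenous Parkin, compare mutant with wild type after depolarizing with 10 μM valinomycin for 3 hours, alongside DMSO controls.

## Check other Parkin tags

If you need another tag, compare your C431A fusion with HA-C431A at similar expression under those conditions. Include wild type with each tag. If your mutant fusion is recruited clearly better than HA-C431A, change tags. If both mutants are recruited poorly and both wild types well, keep yours. If either wild type fails, or HA-C431A matches wild type, troubleshoot before concluding anything. This check detects masking without identifying its cause.

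## Use the rescue to trap E2 enzymes

To image transient binding of ubiquitin-conjugating (E2) enzymes, coexpress Ash-Parkin C431A with the E2 fused to tetrameric Azami-Green. This reveals mitochondrial recruitment of the E2 UBE2L3, which GFP tagging with active Parkin misses.

Keep the E2's catalytic cysteine and remove any membrane anchor. Apply the same treatment and include binding-defective UBE2L3 F63R as a negative control. Score only mitochondrial signal gained on depolarization, because some fusions form dots at baseline. Recruited E2s can support little ubiquitination, so test activity separately.

## Match the Parkin tag to the question

The rescue is established for C431A expressed in Parkin-free HeLa cells after 3 hours of valinomycin. Other cells, expression levels and mutants may be affected too.

GST-tagged wild type remains fine for asking whether depolarization triggers recruitment, and C431A remains a valid negative control for Parkin's own ubiquitin transfer. Choose Ash to trap E2 partners, and HA or EGFP to ask whether recruitment needs catalysis.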